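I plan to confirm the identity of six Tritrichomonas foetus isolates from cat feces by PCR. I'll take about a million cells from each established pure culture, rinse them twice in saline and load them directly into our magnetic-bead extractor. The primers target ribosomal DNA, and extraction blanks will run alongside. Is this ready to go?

Too little template is the usual worry, but a million cells supply plenty.

Your plan does resemble those in which a routine purification lets through substances that smother detection. Peptide chemists face this when detergents survive desalting and probably dampen their mass spectra. Likewise, cat feces put straight onto magnetic beads can yield inhibited PCRs almost every time, which is why washing 100 mg in 2:1 chloroform:methanol and extracting the dried solids helps.

That problem requires fecal material to enter the extraction. Your isolates left it behind on their way to pure culture, and rinsing removes the spent medium. A solvent wash would have no fecal residue to remove. Load the pellets as planned, follow the kit's normal protocol and run the PCR with your blanks.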